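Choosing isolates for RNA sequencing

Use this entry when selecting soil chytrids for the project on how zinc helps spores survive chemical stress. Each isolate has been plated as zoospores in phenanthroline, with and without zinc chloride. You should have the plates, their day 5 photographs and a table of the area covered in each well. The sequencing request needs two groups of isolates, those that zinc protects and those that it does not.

1. Keep the day 5 measurements, but postpone grouping. Zinc can keep spores alive without letting them grow, so protected isolates may look unprotected.
2. Change every well to medium without chelator or added zinc, retaining the spores. Handle chelator-only wells identically, because they may recover unaided.
3. Photograph again about four days later, so survivors have time to form sporangia.
4. Subtract chelator-only coverage from zinc-plus-chelator coverage on each date. A reproducible advantage on either date counts as protection. If neither treatment regrows, retest with less chelator before assigning that isolate.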